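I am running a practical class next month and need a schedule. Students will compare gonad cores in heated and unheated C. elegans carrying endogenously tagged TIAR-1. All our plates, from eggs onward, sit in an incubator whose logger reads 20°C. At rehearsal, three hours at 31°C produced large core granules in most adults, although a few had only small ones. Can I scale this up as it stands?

You can. Weak core responses become a concern when worms are raised at 24°C, but yours grow at a logged 20°C, where a few animals with only small granules are normal.

Plate L1s about three days before class, and pick mid-L4s 18–20 hours before heating. Time the three-hour bath to finish as students reach the microscopes, since the granules fade during recovery. Give each pair heated and unheated worms, and pool their counts. They should see large granules in most heated cores and hardly any controls.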